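A microscopist naturally assumes that the brightest part of a cell is the best place to measure. In hair cells loaded with a calcium dye, however, the top stays bright when calcium entry stops, probably because organelles trap dye. Including it hides much of the fall in the cytoplasm below.

A plant engineer likewise expects extra vitamin-synthesis genes to raise transcript totals. Yet totals can stay normal while free thiamin soars, probably because the native copies are turned down. In both cases, a strong response is pooled with something that dilutes or opposes it.

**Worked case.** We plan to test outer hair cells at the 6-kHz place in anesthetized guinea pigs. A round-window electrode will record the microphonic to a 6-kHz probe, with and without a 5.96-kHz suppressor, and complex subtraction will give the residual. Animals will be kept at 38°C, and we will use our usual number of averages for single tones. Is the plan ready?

This electrode also pools unlike contributions. The suppressor selects the probe's traveling-wave peak, where neighboring currents differ in phase and offset one another, as the two sets of genes seem to. Working cells might appear silent. Unlike the microscopist, we cannot redraw the measured region afterwards, so the tones must select it.

In chinchillas at 4 kHz, a nearby suppressor leaves a residual about 18 dB below the probe-alone microphonic. One about an octave higher leaves it only 8 dB down, but reports on the suppressor's own place. For guinea pigs, these figures justify a suspicion and a pilot. Set the suppressor to 6 kHz at 55 dB SPL, and compare 30 dB SPL probes at 6.04 and 2.9 kHz. The lower probe should give the relatively larger residual. Adopt it if it does, averaging until the baseline stands at least 6 dB above noise.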